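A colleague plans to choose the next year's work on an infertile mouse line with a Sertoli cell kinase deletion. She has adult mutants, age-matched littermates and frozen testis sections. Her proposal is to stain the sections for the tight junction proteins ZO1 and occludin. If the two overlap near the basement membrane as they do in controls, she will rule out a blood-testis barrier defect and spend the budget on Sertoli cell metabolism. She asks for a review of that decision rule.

Basal overlap arises whenever two proteins lie together at the point where a section crosses the tubule wall, and it can outlast the barrier. In adult claudin-11 knockout mice, ZO1 and occludin still colocalize basally, yet ZO1 is fragmented in whole-mounted tubules and antibody-sized tracers leak through. Whether the kinase mutant behaves this way is unsettled. If it does, her rule would discard a severe defect.

She should take a few mutants and littermates and section one testis from each for ZO1 and occludin. JAM1 and claudin-3 are worth adding, since their overlap with ZO1 drops in claudin-11 knockouts. She should whole-mount the other testis:

1. Decapsulate it fresh and tease the tubules apart in phosphate-buffered saline (PBS).
2. Digest in 1 mg/ml collagenase for 5 minutes at room temperature, and wash.
3. Fix in PBS with 1% paraformaldehyde and 2 mM CaCl₂ for 5 hours at 4°C, and wash.
4. Permeabilize in PBS with 0.25% Triton X-100 and 0.05% Tween 20 for 25 minutes, and wash.
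5. Block for 1–2 hours in PBS with 5% bovine serum albumin, 10% fetal bovine serum and 0.1% Tween 20.
6. Apply ZO1 antibody overnight at 4°C, wash, apply secondary for 1–2 hours, wash and mount.
7. Project confocal stacks of the near wall and score continuity blind.

Broken control outlines call for troubleshooting. Breaks confined to mutant whole mounts disqualify cross-sections as evidence of continuity. She can then try grazing sections of undigested tubules to exclude handling damage.

Even continuous outlines do not demonstrate sealing. She should inject 15 μl (10 μl for small testes) of 10 mg/ml sulfo-NHS-LC-biotin in PBS with 2 mM CaCl₂ between the tubules of separate fresh testes. After 30 minutes on ice, she should fix, section and stain for biotin. She should set the barrier hypothesis aside only if ZO1 is continuous and biotin stops at the junctions.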